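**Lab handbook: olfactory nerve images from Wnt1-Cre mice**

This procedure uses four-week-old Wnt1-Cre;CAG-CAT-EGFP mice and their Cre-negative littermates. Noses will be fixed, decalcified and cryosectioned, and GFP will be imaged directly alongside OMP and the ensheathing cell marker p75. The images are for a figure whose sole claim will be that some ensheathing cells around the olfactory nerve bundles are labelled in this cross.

Use the existing cross and native fluorescence. Extra reporter work matters when a cell type is to be excluded from a lineage. For example, native CAG-CAT-EGFP misses receptor neurons in four-week-old P0-Cre mice that amplified ROSA26-lacZ staining reveals. Results differ across labs, so exclusions call for a local check and an antibody-detected ROSA26 reporter, with recombination validated at the relevant stage for late drivers. This figure rests on positive ensheathing cells, which this cross labels.

1. **Confirm genotypes and process all littermates together.** The Cre-negative tissue represents background only if its fixation, decalcification and staining match.
2. **Cut sections that include the lamina propria.** Ensheathing cells surround the axon bundles there, beneath the epithelium.
3. **Stain p75 and OMP in channels well separated from GFP, and add a nuclear stain.** The markers distinguish ensheathing cells from the axons they wrap, and the separation limits bleed-through.
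4. **Set the green threshold on Cre-negative sections and keep the settings fixed.** Fixed nasal tissue has autofluorescence that must not be counted as label.
5. **Collect confocal stacks from several mice.** Look for GFP and p75 belonging to the same nucleated cell, because thin processes can appear to overlap in a projection. This also confirms the labelling in our own material.
6. **Limit the legend to what is positive.** State that some ensheathing cells have a history of Wnt1-Cre activity. The label alone does not prove neural crest ancestry, and dark neurons in the same field support no conclusion about their origin.

A second reporter could reveal additional cells, but it would not undo the ones already identified. Prepare the figure from CAG-CAT-EGFP alone, without further breeding or amplification.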